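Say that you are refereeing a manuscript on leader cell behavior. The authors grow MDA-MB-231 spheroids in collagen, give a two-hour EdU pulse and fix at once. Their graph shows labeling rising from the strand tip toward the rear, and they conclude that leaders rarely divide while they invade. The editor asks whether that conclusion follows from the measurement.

Ask for phospho-histone H3 and EdU scored together by rank. The reason follows from the order of events. EdU marks S phase, and G2 separates S from mitosis. A cell's division position therefore equals its replication position plus its intervening displacement. In these strands, replication concentrates rearward and G2 displacement averages forward, leaving leaders dividing most often despite little EdU.

Since laboratories report differing results, the authors need this comparison in their own strands. Recommend that they locate divisions by the mitotic marker if the profiles disagree, and claim only DNA synthesis until they have checked.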